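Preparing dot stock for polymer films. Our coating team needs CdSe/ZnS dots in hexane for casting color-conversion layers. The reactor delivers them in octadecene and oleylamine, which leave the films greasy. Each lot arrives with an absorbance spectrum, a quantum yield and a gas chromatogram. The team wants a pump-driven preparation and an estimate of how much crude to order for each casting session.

The order depends on recovery, which depends above all on loading with methanol. The crude's oil then remains separate and coats hydrophobic beads, holding the dots there. Loading with ethanol, as for centrifugation, retains less oil and makes agglomerates that cannot anchor themselves.

1. Shake a little crude with beads and methanol under ultraviolet light. Proceed if the beads acquire a fluorescent coat. Loose flocs or floating droplets warn of poor capture.
2. Pack nonporous octadecyl-silanized glass beads of 70–110 μm, because larger ones hold less.
3. Inject dye and record VE, the volume that carries out 99.5% of the integrated signal. This scales the washes to your column.
4. Condition with methanol, then introduce crude and methanol together at no more than 10 mL/min. Begin with 2 mL of crude per 24 mL column, and leave the last quarter of the bed dark as a margin. If dots break through, recheck wetting and load less.
5. Pass 2 VE of methanol to extract impurities while the dots stay held.
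6. Follow with 0.5 VE of ethanol. It dissolves oil and ligands more readily, so it must come last and be brief. Shorten this wash if the outlet glows.
7. Elute with hexane, which redisperses the dots, and keep the fluorescent fraction.
8. Calculate recovery as product absorbance times volume over feed absorbance times volume, using dilution-corrected first-exciton peaks. Divide the crude volume that would suffice without losses by this fraction. At roughly 80% recovery, order about a quarter extra.
9. Repeat the quantum yield and gas chromatography before casting, since recovery says nothing about brightness or leftover oil.

One cycle cleans about as well as one precipitation and spin. These expectations rest on limited evidence from a single formulation, so measure your own recovery before placing a large order.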